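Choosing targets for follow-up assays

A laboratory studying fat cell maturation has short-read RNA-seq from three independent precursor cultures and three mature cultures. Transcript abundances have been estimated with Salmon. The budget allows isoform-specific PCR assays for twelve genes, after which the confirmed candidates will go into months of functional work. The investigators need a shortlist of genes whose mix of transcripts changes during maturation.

Isoforms share sequence, so many short reads have no certain origin, and estimated transcript counts vary more than direct counts would. A shortlist inherits any mishandling of this noise.

Obtain Gibbs or bootstrap resamples from Salmon and read them with catchSalmon. Divide each transcript's counts by its `Overdispersion` value. Only then build a DGEList with gene identifiers, apply filterByExpr and normLibSizes, and fit glmQLFit. Test the maturation coefficient with diffSplice in edgeR 4.6 or later. Select significant genes through topSplice, using Simes P-values to find single standout isoforms, and let the transcript t-tests guide primer placement.

Requiring agreement among packages given one common matrix can spoil the list. Divided counts suit edgeR, limma and gene-level DEXSeq, but push false candidates up satuRn's ranking and leave DRIMSeq too liberal. Even with the raw estimates it needs, satuRn may confirm nothing from triplicates.

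Support comes mainly from developer simulations, and independent experience is mixed. Before ordering primers, verify that division raises the prior degrees of freedom and that t-test P-values are uniform away from zero.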